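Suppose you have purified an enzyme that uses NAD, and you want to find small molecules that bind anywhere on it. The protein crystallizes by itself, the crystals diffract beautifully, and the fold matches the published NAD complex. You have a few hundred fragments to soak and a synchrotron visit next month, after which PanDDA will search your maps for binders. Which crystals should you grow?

Grow them with saturating cofactor, added before you set the drops. A starting recipe is 5 mM NAD with 20 mg/ml protein. Estimate occupancy as L/(L + Kd), where L is free cofactor in the drop, and aim above 95%. Leave out substrates and inhibitors.

Why fill a pocket when you would welcome hits anywhere? PanDDA looks for density that departs from the average of many crystals. Without the cofactor, nearby loops may sit differently in each crystal, and those differences can bury your ligands in false events. Neither sharp diffraction nor a matching fold excludes this. You also give up little, since ligands for an NAD pocket are likely to be unselective.

The evidence here comes from one enzyme, so check yours. Confirm that the cofactor survives a mock soak, then analyze about 40 solvent-only crystals and some fragment soaks. Events that recur on the same loops without fragments mean your background varies. Screen cofactor-free crystals only if you need that pocket or their pilot comes out clean.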